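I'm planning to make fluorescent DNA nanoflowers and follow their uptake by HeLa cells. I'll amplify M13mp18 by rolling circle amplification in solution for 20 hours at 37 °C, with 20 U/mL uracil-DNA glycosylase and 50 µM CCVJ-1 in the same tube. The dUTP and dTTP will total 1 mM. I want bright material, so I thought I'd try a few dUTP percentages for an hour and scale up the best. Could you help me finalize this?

Make the batch with less than 2% dUTP, such as 10 µM dUTP plus 990 µM dTTP. In this mixture, higher fractions lead for roughly 100 minutes, but fractions below 2% are brighter after extended amplification. Your one-hour test would select the wrong recipe.

To confirm the choice, prepare small reactions at 0, 1, 10 and 100% dUTP, keeping the combined pool at 1 mM. Follow them for all 20 hours and judge by the final reading. Fluorescence clearly above the 0% tube shows that labeling works.

Why would less dUTP give more light? The cause isn't settled. The enzyme removes uracil and the dye traps the resulting abasic site, so plentiful dUTP may supply sites sooner while scarce dUTP spaces them better. Consecutive labels do dim short duplexes, but a gap of two base pairs removes most or all of that loss, so this alone cannot explain such a low optimum. Excess sites might also go untrapped and leave the DNA fragile.

Whatever the cause, accept the dim start and plan your nanoflowers around 1% dUTP.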